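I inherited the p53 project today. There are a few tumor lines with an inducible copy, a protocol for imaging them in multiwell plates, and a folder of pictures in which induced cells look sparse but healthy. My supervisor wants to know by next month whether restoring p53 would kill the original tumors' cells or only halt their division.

Those healthy cells were all on plastic, so I can't conclude "arrest only." That format can hide apoptosis that p53 would trigger in a tumor. I'll make Matrigel-embedded colonies my main experiment and repeat the monolayers beside them, each with its own vehicle control. I need the dead fraction in intact gels, cleaved caspase-3, and EdU for arrest. If both death measures climb, I'll report apoptosis and name the format. The evidence is narrow and other labs get mixed results, so my paired cultures must show whether this applies here.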